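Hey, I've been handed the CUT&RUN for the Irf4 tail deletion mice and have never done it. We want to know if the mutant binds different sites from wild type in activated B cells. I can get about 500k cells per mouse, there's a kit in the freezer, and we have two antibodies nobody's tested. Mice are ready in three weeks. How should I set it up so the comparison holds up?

Spend the three weeks validating the antibodies on spare wild-type B cells, because that is where this is likeliest to fail.

1. Check that neither epitope lies in the deleted tail, and that the kit is in date.
2. Pilot both antibodies at about 1:50 and 1:100, overnight at 4°C, alongside IgG and H3K4me3. Sequence the pilot and look for IRF composite motifs and signal at Prdm1. If both fail, try light fixation (0.1% formaldehyde, one minute) or a published ChIP antibody.
3. Use four sex-matched littermates per genotype, three at minimum, with both genotypes in every batch.
4. Activate identically, for example with anti-CD40 and IL-4 for 48 hours. Check viability, activation and IRF4 levels by flow, since IRF4 abundance changes which sites it binds. Deleting a regulatory tail can raise a factor's level, which could add sites or hide weaker binding. If homozygotes have about twice the normal amount or more, follow up with deletion-over-null mice, checking that their level is nearer wild type. Ask now whether a null allele is available, as breeding takes months.
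5. Allow 200,000 cells for IRF4, 100,000 for each control and the rest for flow. Use nuclei if cells clump or die on the beads.
6. Add equal spike-in, keep digestion times identical, and preserve short fragments during library cleanup. Aim for 10 million read pairs each.

Count reads over one combined peak set and compare with DESeq2, treating mice as replicates. Overlapping separate peak lists makes weaker binding look like different binding. Compare spike-in and library-size normalisation to catch a global drop, and freeze any spare cells for a repeat.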